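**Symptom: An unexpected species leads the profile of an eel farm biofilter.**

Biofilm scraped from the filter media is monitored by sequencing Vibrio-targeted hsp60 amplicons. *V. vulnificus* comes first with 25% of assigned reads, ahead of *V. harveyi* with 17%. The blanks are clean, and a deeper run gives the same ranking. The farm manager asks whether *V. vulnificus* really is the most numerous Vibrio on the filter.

**Likely cause:** This assay tends to overrepresent *V. vulnificus*, as it does *V. cholerae*. A quarter of the reads may come from little more than a tenth of the cells. Both species have an hsp60 copy on each chromosome, and primer affinity may also play a part. Because *V. harveyi* tends to read somewhat low, the true order could be reversed. Extra depth only repeats the bias.

**Remedy:** Extract and sequence an even mixture of counted cells of the main species exactly as you did the biofilm. Sum both gene copies per species, then divide read share by cell share to obtain each efficiency. Divide the biofilm read shares by these efficiencies and rescale to 100%, trying a range of values for uncalibrated species. Merely halving for copy number leaves other differences uncorrected.

**Verification:** Check that the correction recovers uneven mixtures too, since the evidence is limited and your primers or strains may behave differently. Meanwhile, tell the manager that 25% is probably an overestimate and that first place is unresolved.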